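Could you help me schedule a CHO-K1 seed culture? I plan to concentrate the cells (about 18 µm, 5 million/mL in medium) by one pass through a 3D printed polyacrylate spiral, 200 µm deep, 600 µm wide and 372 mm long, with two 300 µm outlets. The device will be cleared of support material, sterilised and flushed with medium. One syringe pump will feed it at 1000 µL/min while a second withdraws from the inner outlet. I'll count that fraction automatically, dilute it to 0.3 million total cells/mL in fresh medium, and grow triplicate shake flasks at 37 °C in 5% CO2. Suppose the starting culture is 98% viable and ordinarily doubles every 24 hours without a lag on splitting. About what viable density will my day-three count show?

Three doublings take 0.3 million cells/mL to 2.4 million, or about 2.35 million viable cells/mL at 98% viability. The concentration achieved in the spiral drops out because you count and dilute afterwards.

That forecast would fail if pumping killed cells or injured them enough to cause a lag, so it is worth estimating the forces. At 1000 µL/min, the mean velocity is about 0.14 m/s and the flow is laminar. Wall shear stress is roughly 4 Pa, and of the same order in the outlets. The channel holds about 45 µL, so each cell spends only around three seconds there. Acute damage to suspended CHO cells generally takes stresses of many tens of pascals or more. Your cells get one brief, much gentler exposure, with no tight constriction, as the channel is eleven cell diameters deep.

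I would therefore expect normal growth without an added lag. Schedule for about 2.3 to 2.4 million viable cells/mL at 72 hours, with ordinary counting and flask variation around that.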